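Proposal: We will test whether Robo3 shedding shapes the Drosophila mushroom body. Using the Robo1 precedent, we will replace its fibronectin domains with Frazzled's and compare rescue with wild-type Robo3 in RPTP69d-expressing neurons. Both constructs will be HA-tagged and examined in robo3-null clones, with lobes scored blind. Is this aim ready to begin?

Review: Masking by endogenous receptor is the usual objection, and the null clones answer it. My concern is that a sweeping change is treated as a precise one. Removing a structure removes everything it supports, so the favoured function appears more important than it is. Yeast geneticists meet this when they delete FLO11 to study smooth colonies: many genes shift, possibly through feedback, that stay put in another equally smooth mutant.

Here shedding corresponds to smoothness, and the extra casualty is regulation by RPTP69d, which promotes Robo3's surface presentation. Abnormal lobes might arise that way and be reported as a shedding defect.

The Robo1 precedent fails for Robo3. In cultured cells the chimera keeps its normal cleavage pattern, for unknown reasons, while RPTP69d binding becomes undetectable. Please begin by mapping the cut against deglycosylated truncation standards. Then screen small deletions or length-preserving substitutions for cleavage resistance, binding to Slit and RPTP69d, and an RPTP69d-driven surface increase. Make flies only from candidates passing every test, and recheck cleavage in neural tissue.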